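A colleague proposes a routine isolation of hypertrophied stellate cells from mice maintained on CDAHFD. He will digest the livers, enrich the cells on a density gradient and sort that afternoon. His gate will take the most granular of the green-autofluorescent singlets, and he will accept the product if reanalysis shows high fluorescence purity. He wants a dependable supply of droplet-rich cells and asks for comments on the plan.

Same-day sorting is sound, but the gate should change. The most granular events yield mainly opaque, diffusely fluorescent cells that lack discrete droplets and would still pass his purity test. Moving to medium side scatter raises the intact share from approximately a quarter to approximately half, although it sacrifices the top band's intact cells.

He should verify that gain by examining small sorts of both bands under phase contrast with trypan blue. If the gain is clear, he should adopt the medium band, and if not, collect all the bright cells.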